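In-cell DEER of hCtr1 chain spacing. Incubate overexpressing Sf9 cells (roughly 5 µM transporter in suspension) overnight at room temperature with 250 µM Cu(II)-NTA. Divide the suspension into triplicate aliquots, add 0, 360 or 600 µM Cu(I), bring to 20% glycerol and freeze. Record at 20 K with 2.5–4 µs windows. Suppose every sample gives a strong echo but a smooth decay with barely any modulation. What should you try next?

The echo reports all detectable Cu(II), whereas useful modulation requires pairs of nearby spins. Here, 250 µM label meets roughly 5 µM transporter, with no wash. Even three to six occupied sites per transporter would account for only 6 to 12% of the copper. Cu(II) DEER with conventional pulses often gives only a few percent modulation, so this dilution would leave a few tenths of a percent. Free and randomly bound copper would supply a strong echo and smooth decay, burying the distance signal in every sample.

Very long or broadly distributed distances could also flatten the trace, but these windows should capture separations of a few nanometres, and flexible pairs would still give an initial drop. Cellular reduction to silent Cu(I) may remove some label, although it cannot alone explain the strong echo.

The next step is to remove excess label, since these traces say nothing yet about chain spacing or its response to Cu(I). Pellet and briefly wash the labelled cells, resuspend them densely, then add Cu(I) and glycerol and freeze promptly. Titrate the label down towards the site concentration, checking retention by continuous-wave EPR. Process cells lacking hCtr1 identically, and assign distances only to modulation that depends on the transporter.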